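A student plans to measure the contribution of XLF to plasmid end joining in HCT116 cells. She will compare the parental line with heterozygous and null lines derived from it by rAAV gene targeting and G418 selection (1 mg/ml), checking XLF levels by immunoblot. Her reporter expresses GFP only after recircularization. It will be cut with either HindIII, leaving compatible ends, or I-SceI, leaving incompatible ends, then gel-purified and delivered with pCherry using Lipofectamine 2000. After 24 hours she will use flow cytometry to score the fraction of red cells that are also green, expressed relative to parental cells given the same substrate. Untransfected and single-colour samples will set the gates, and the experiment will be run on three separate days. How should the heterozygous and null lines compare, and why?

Let's start with what turns a red cell green: the plasmid has to be closed. XLF works with XRCC4 and ligase IV to align and seal ends, so we expect it to matter for both substrates. Null cells also retain Ku, which binds the ends and restricts alternative joining, so backup repair should compensate poorly.

Could we be fooled by an unrelated change picked up during targeting and cloning? To mimic XLF loss, it would have to cut joining severalfold. rAAV targeting uses no nuclease and generally leaves few extra insertions, so hitting another essential joining function is unlikely. Ordinary clonal variation could produce a modest shift, which matters for a small heterozygote effect but hardly for a large null defect. Restoring XLF from a cDNA would confirm the attribution.

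Might the null cells simply transfect badly? Scoring only red cells removes most of that difference, provided their red intensities are similar.

So we expect the null line to show a large drop with both HindIII and I-SceI ends, plausibly to a small fraction of parental activity. Incompatible ends may suffer more, although compatible ends will not be spared. The heterozygote should be near parental or mildly reduced, because roughly half the normal XLF should support most joining.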